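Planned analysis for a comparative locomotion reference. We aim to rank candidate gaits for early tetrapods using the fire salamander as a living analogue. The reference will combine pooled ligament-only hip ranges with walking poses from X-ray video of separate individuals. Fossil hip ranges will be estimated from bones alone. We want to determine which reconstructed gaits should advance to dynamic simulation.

Range limits alone will not eliminate near misses. Walking extension exceeds pooled cadaver readings by approximately 20° in at least one fire salamander, possibly through measurement offset. Whether fossil ranges behave similarly is untested, so we will examine each mismatch without adding a blanket allowance.

A colleague will independently redo pelvic registration and any X-ray alignment for each disputed pose and its nearest reference pose. Differences within repeat error will carry no penalty. For persistent ones, we will try comparison with living animals' complete strides. Gaits about 20° over, with bones articulated and not interpenetrating, will advance as unconfirmed.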